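How can a working inhibitor look idle? In cells lining blood vessels, DLC1 blocks activation of the signalling protein Rho at the bottom membrane. Whole-cell extracts miss this because Rho stays active elsewhere, but imaging that membrane alone reveals it. A local effect fades when measured together with everything it leaves untouched.

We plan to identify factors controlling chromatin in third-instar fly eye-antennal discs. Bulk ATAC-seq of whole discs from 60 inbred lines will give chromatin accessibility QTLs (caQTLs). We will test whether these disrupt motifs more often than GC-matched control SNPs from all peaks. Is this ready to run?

The plan takes one measurement across several cell types. The full peak list corresponds to the extract, and one cell type's open regions to the membrane. A photoreceptor factor acts at few peaks, so unrelated caQTLs and nonfunctional motif matches elsewhere dilute its enrichment. We would mostly find tissue-wide factors, however well we matched GC content. Unlike the microscopist, we can make the separation during analysis, so amend the plan:

1. Obtain a single-cell ATAC atlas of the same tissue and stage. It need not come from our lines.
2. Define each cell type's accessible regions, keeping broadly open regions as separate sets.
3. Within each set, compare caQTLs with tested, non-associated SNPs from that same set, using Fisher's exact test on motif disruption.
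4. Correct across all motif and set combinations.
5. Run the pooled test too, for broadly acting factors.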